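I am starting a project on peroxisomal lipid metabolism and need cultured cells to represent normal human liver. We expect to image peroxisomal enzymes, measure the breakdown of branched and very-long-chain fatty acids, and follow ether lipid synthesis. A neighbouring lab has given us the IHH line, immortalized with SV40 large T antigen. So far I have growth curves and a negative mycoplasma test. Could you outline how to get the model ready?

Most people would stain catalase, measure β-oxidation and accept the line if both looked normal. IHH passes those tests despite lacking PEX7, the receptor for proteins with peroxisomal targeting signal 2 (PTS2). Its phytanic acid α-oxidation and plasmalogens are consequently far below normal.

Plan on HepG2 or control skin fibroblasts for PTS2 imaging and α-oxidation, and on fibroblasts for ether lipids. The defect was described in only one stock, so assume it while testing yours beside HepG2 and, if available, known PEX7-deficient cells.

1. Begin with the most informative check, a double stain for catalase and thiolase. Catalase reports PTS1 import and thiolase reports PTS2 import. If only thiolase is diffuse, the failure is selective. If both are, suspect a general import problem.
2. Blot for thiolase and alkyl-DHAP synthase. Each is trimmed after entering the peroxisome, so seeing only the larger forms indicates that they never arrived.
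3. Assay α-oxidation and β-oxidation with labelled substrates, comparing pmol per hour per mg protein with your controls. An isolated hydroxylase defect also lowers α-oxidation alone, but leaves thiolase import and plasmalogens intact.
4. Quantify plasmalogens as C16:0 or C18:0 dimethylacetal divided by the corresponding methyl ester, with control fibroblasts in the same run. Include HepG2 before trusting it for ether lipids, as its levels can be very low too.
5. Introduce PTS2-GFP with PEX7 in one dish and with PEX5L in another, since losing either can block this route. After three days, IHH should show puncta only with PEX7.
6. Finish with a PEX7 immunoblot and PCR of every exon. Expect no protein and no exon 1 product, suggesting a deletion.

If you later want PEX7-complemented IHH as a normal control, demonstrate metabolic recovery first, because only import is known to be rescued. Treat cholesterol data from IHH cautiously as well, since plasmalogens affect its handling and the consequences in this line remain unmeasured.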